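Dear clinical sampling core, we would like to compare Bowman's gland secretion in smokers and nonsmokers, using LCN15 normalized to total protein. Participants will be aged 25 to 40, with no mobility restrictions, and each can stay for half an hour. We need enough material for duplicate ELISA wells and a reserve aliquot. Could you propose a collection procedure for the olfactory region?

Dear colleagues, your measurement depends on the share of collected protein that comes from one hard-to-reach surface. In such sampling, seeing the device arrive at the right place says little about that share, because adjacent tissue also contributes fluid.

For you, the adjacent tissue is respiratory mucosa, which probably supplies most of what an endoscopically placed cleft sponge absorbs. Such samples look excellent in a protein assay but are poor in LCN15. Both groups would read low, and a difference in respiratory secretion could pass for an effect of smoking on the glands.

We propose a head-down lavage, for which you can expect about ten times the LCN15 per unit protein, though the supporting data are sparse. The participant kneels with forehead to the floor while 1 mL of saline at 37°C sits in one nostril for one minute. We collect the drainage on standing, snap-freeze it and keep it at −80°C.

We will also take a ten-minute nostril sponge as a respiratory reference. Please judge sample quality by how far the lavage's LCN15-to-protein ratio exceeds that reference, and don't reject a tube for being dilute.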